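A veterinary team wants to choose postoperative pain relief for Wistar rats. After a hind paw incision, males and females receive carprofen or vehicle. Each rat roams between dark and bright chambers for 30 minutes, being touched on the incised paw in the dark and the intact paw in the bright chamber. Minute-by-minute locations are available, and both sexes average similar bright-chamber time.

**Do the similar averages justify combining sexes?**

No. Averages can mask one sex failing to learn avoidance. Limited mouse evidence suggests this risk, so check it in these rats.

**What should be calculated first?**

Subtract each vehicle rat's bright-chamber percentage in the opening five minutes from that in the closing five. Confirm an increase within each sex, using the mean, confidence interval and individual changes.

**Suppose only male controls increase. What follows?**

Compare carprofen and vehicle changes in males. Show the female results separately as inconclusive, because a drug cannot measurably reduce avoidance that never developed.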